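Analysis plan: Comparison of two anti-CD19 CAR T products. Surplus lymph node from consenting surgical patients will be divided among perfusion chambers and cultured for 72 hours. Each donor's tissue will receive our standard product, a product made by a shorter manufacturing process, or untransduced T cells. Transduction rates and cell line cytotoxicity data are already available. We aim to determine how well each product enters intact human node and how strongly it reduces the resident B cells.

Mounting. All treatment arms will use tissue embedded in 0.5% agarose. The customary collagen sponge sandwich permits lymphocytes to escape under flow and gives lower viability, so it would remove B cells regardless of treatment. Each chamber will receive four 3 mm cubes cast in 300 µL of agarose at 40 °C. Matched pieces will be analyzed fresh.

Culture. The solidified gel will sit between the two adaptors in 10 mL of medium. Perfusion will alternate 3 mL infusions and withdrawals at 1 mL/min, separated by five-second pauses.

Dosing. CFSE-labeled T cells will be introduced into the medium at hour 24. The tissue will stay embedded, since CAR T cells reach it even though agarose pore size implies otherwise. The 1:1 dose will equal total tissue cells multiplied by the B cell fraction, both measured for each donor. A chamber holding 8 million cells with 25% B cells would therefore receive 2 million T cells.

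Harvest. At hour 72, two cubes will be dissociated for subset staining and Annexin V/DAPI cytometry, and two will be sectioned.

Quality control. Retention will be calculated as tissue cells / (tissue cells + medium cells). Viability and subset frequencies will be divided by the donor's fresh values. Viability should remain close to baseline, although natural killer cell frequency may decline.

Endpoints. Killing will be assessed from live B cells relative to the donor's untransduced arm. Infiltration will be the percentage of cells within sections that carry CFSE, because cytometry cannot distinguish entry from surface attachment. We anticipate a couple of percent at most. The endpoints will be reported separately, as better entry need not mean more killing.

Limitations. The mounting method has little independent support, so we will first measure its advantage over sponges in paired pieces. The results will not be treated as predictions of clinical response.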